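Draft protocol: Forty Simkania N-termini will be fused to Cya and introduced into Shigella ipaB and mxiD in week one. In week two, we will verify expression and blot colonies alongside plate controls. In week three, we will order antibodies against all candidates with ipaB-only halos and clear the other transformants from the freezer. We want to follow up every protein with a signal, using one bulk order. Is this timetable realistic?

Comments: The schedule puts an irreversible cut directly after a first-pass screen. That works only if failing the screen is as informative as passing it. Otherwise, good candidates leave with the bad, and later work on the survivors can never reveal the loss.

In this assay, failing tells you little. Neither good expression nor working controls ensure that a secretable fusion makes a halo, and why some don't is an open question. Your single order would probably omit proteins that you want, just as their strains were being destroyed. Allow about two more weeks, as follows.

1. Accept ipaB-only halos, and keep all transformants.
2. Grow every remaining fusion to exponential phase in liquid, in both strains, however blank its colony looked.
3. Immunoblot for Cya in the pellet and in supernatant concentrated about 25-fold relative to it, with known secreted and non-secreted fusions alongside.
4. Reprobe each construct. Require cAMP receptor protein in the pellet only, and IpaD in the ipaB supernatant.
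5. Call a signal when an appreciable part of the fusion is exported by ipaB alone. Call no signal when an expressed fusion is undetectable outside, or barely detectable despite very heavy expression. Leave control failures and mxiD release unresolved.
6. Place the order using the positives from both assays.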